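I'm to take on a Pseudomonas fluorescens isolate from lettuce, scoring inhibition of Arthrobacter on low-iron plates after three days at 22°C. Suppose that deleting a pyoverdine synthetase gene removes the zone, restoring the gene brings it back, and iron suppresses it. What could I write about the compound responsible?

I'd be reasoning entirely from subtraction, without knowing how much I had subtracted. Shared components let one change disable several functions. The YAP mutation used to disconnect that regulator from its partner TEAD also weakens its link to SRF, so TEAD gets credit for SRF's work.

Pyoverdine could be my TEAD, taking credit for an unseen metabolite. In one P. putida strain, disabling its synthesis also abolishes a separate antimicrobial activity. For my species that's only a suspicion, but neither complementation nor iron excludes it, since both act on the whole pathway.

I could write, "Inhibition requires this gene and low iron, and the compound is unidentified." To say more, I'll look for production without activity in several low-iron media, then test HPLC-checked pyoverdine on the same lawn. It must reproduce the zone at concentrations my isolate reaches.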